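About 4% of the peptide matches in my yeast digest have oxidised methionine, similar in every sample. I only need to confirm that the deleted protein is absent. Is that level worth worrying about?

No, 4% is ordinary for a yeast digest. Some methionine oxidises during handling, and a similar level across samples won't affect your conclusion. Just keep it as a variable modification in the search.

What matters is detecting several unique peptides from your protein in the wild type and none in the deletion strain, with similar overall depth. Turn off match between runs, which can transfer identifications into the knockout. If a trace appears, check for carryover or peptides shared with a paralogue.

If the protein isn't detected in the wild type either, its absence tells you little. In that case, use targeted PRM or confirm the deletion by PCR across both junctions and within the coding sequence.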